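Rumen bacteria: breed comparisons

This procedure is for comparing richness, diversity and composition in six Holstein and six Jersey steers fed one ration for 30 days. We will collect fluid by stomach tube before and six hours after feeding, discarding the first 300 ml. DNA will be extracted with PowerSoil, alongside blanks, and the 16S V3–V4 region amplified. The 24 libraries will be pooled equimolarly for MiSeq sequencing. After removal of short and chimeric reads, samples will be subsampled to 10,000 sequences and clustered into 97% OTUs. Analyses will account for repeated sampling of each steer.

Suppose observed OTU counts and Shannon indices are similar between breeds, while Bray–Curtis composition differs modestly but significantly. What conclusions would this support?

The obvious reading is that, on this ration, the breeds carry similarly rich and even bacterial communities, but differ somewhat in the relative abundances of their members.

Rumen fluid can contain thousands of OTUs, so 10,000 sequences will miss many rare ones. To undo the comparison, that undersampling would have to favour one breed or hide the organisms that drive these measures. Here every sample is reduced to the same depth, and an OTU at 0.1% abundance should still yield about ten reads. Shannon and Bray–Curtis depend mainly on common and moderately abundant OTUs, which are adequately sampled. Random sampling error adds scatter within both breeds and would tend to obscure a compositional difference. Observed OTU counts will fall below total richness, but remain a fair comparison at equal effort.

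The straightforward reading therefore holds. In these twelve steers, breed is associated with a modest shift in rumen fluid bacterial composition, with no detectable difference in Shannon diversity or in richness at 10,000 sequences.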